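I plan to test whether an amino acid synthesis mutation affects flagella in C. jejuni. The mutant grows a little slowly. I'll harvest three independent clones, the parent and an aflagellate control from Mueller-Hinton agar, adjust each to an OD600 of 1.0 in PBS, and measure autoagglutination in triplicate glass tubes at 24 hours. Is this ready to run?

Best answer: Slow growth is the obvious concern, but matching the starting densities takes care of unequal harvests.

I'd look instead at your reliance on one bulk outcome, under one condition, to certify the parts behind it. If some of those parts can produce the whole effect, the rest can vanish unnoticed. Old mice, for example, can give almost youthful sound emissions from the inner ear after losing many of the hair cells responsible, possibly because those remaining are enough.

Your remaining flagella could probably clear a tube in the same way. A metabolic mutant with far fewer flagellated cells can look like its parent in PBS, so you risk reporting that the gene has no role. Separation from the aflagellate control won't show that you can detect anything in between.

Add tubes of Mueller-Hinton broth with 0.002% Tween-20, which can reveal a partial defect that both PBS and plain broth miss. The explanation is untested and the evidence covers one gene, so pilot all three media. Use 10 µL of 1% Tween-20 per 5 mL of suspension. Read the top 1 mL at once, leave the remainder undisturbed at room temperature, and calculate 100 × (initial OD − later OD) / initial OD. Keep your 24-hour endpoint, because the difference can disappear by 48.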